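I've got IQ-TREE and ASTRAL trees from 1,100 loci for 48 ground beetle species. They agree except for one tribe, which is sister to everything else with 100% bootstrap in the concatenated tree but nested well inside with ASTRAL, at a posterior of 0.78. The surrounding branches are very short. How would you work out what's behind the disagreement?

My best bet is incomplete lineage sorting across those short branches, possibly with long-branch attraction pulling the tribe toward the outgroup in concatenation. A 100% bootstrap means little with 1,100 loci, and 0.78 is weak, so neither placement is established.

Start with gene and site concordance factors in IQ-TREE and quartet frequencies in ASTRAL (-t 2). A modest winner with two equal alternatives fits lineage sorting, while unequal alternatives suggest introgression or bias. Near thirds all round can also mean noisy gene trees, so collapse branches below 10% bootstrap and rerun, or use weighted ASTRAL.

Next, compare per-locus likelihoods under both topologies. If a handful of loci drive the preference, inspect them for paralogs, contamination and misalignment, then rerun without them.

Check whether the tribe has long branches, unusual GC content or much missing data. Rerun without outgroups, since a changed attachment within the ingroup implicates outgroup attraction. For coding loci, also drop third positions or try amino acids under LG+C60+F+G with PMSF. If concatenation then nests the tribe, favor that placement.

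If the quartets stay lopsided, test for introgression with D statistics. If ASTRAL's polytomy test (-t 10) cannot reject a polytomy, report the placement as unresolved. Closer outgroups or species that break up the tribe's stem would then probably help more than extra loci.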